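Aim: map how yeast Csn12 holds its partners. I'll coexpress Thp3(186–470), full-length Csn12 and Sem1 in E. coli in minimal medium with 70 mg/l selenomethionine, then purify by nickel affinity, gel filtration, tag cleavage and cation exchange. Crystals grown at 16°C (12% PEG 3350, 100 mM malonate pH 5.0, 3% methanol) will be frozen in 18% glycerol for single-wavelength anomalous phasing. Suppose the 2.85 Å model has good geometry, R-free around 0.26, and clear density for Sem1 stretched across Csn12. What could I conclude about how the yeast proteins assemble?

Your model will describe the selenomethionine complex, so it is fair to ask whether labelling could alter the packing. Selenium is only slightly larger than sulfur, and the substitution usually causes tiny local adjustments. To mislead you here, it would have to reposition a subunit or reroute Sem1 across an extended interface. That is very unlikely in a complex that stays together through three chromatography steps, and you don't need a native structure to interpret it.

Crystal packing at pH 5.0 could influence flexible ends or small contacts. However, the complex forms before crystallization, and an extended Sem1 bound across a PCI-domain protein fits its known behaviour with Thp1 and Rpn3. Inspecting symmetry mates and buried surface should readily separate the main interfaces from lattice contacts. An R-free near 0.26 with good geometry is reasonable at 2.85 Å, and the selenium sites help anchor the sequence register.

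You could conclude that Thp3(186–470), Csn12 and Sem1 form a direct ternary complex without needing other yeast proteins, with Sem1 binding in an extended conformation across Csn12 and Thp3 held through the interface your model shows. You can map the contact surfaces and choose well-resolved residues for mutagenesis, while treating individual hydrogen bonds as probable at this resolution. The structure would not define the missing Thp3 N-terminus, disordered segments or the order of assembly in cells, but it would be a sound picture of how the core of the yeast complex fits together.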